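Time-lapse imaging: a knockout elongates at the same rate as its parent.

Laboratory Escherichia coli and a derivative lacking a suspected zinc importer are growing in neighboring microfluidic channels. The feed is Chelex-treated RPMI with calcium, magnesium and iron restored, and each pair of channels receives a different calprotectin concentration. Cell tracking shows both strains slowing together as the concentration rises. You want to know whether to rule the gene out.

Likely cause: Calprotectin withholds manganese as well as zinc. A working zinc importer cannot help a parent cell that lacks manganese, so it may slow as much as the knockout.

Remedy: Repeat the full concentration range with 25 µM MnCl₂ in every main feed and no added zinc. Manganese must exceed the protein's binding capacity, which in µM is the dose in µg/mL divided by 24. A 400 µg/mL feed can bind about 17 µM. Keep calcium near 0.7 mM for tight binding.

Inspect the raw traces, then divide each elongation rate by that strain's rate in matching feed without protein. Use control channels with neither metal, 25 µM zinc, and both metals. An uptake mutant should lag with manganese alone and catch up with zinc. Zinc rescue is insufficient by itself, since excess zinc also occupies the protein's manganese site. Confirm by complementation.

Limits: Results vary among laboratories. Check manganese tolerance, doses and exposure time on a spare chip before trusting a negative result.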